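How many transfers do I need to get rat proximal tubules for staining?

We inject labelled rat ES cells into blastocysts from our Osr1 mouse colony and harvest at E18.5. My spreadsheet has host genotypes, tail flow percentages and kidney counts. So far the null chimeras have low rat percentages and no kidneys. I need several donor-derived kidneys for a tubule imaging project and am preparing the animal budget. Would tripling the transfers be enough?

The rat contribution that rescues a mouse's kidneys, around 30–40% of tail cells or more, also appears to prevent survival beyond E14.5. Your spreadsheet lists the survivors, so it cannot supply a rescue rate for budgeting. Tripling the transfers could simply give you three times as many weak chimeras.

Run a pilot harvested at E13.5 instead. Don't stretch it to E14.5, as the timing of the loss is only loosely known. Log viability, host genotype, tail percentage and kidney count, then plot count against percentage to see where your nulls begin forming kidneys. The quoted cutoff has little data behind it, and your line may differ. If no null gets that high, improve donor contribution before scaling up.

Get your tubules by keeping the rudiments on filters in DMEM plus 10% serum for five to seven days and staining with LTL. Check that the tubules carry the donor label, and expect some mouse stroma.

For the budget, divide the number of kidneys you need by the pilot's usable cultured kidneys per transfer, and allow extra for uncertainty.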